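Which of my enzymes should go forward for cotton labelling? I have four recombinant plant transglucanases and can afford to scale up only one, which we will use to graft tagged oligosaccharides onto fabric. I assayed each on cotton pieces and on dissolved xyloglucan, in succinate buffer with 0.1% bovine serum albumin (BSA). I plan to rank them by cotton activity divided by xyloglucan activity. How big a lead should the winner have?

Best answer: No lead is reliable yet. At 0.1% BSA, cotton activity can be strongly suppressed, probably because enzyme sticks to the fibres, so you may be ranking stickiness. About 3% can lift it while barely changing xyloglucan activity.

The evidence comes from one enzyme, so titrate all four from 0 to 10% BSA on both donors. At each level, also leave enzyme on humid cotton overnight without acceptor, elute for six hours, and divide the eluate's xyloglucan activity by a cotton-free control's. Rising recovery supports sticking. Rank each candidate at its lowest BSA level giving near-maximal cotton activity.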